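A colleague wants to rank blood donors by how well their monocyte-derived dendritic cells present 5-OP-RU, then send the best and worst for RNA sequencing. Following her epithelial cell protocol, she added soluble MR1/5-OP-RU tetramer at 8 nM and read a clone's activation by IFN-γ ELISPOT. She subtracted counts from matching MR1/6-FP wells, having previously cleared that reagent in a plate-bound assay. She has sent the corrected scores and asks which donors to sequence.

Hold the sequencing order until the subtracted counts are checked. With dendritic cells, high-dose MR1/6-FP can activate a clone despite passing a plate-bound test. Since 8 nM probably saturates the agonist response, her ranking could largely reflect variation in the control.

Evidence for this rise is limited to one clone, so she should measure it. For each donor, titrate both tetramers from 0.01 pM to 8 nM, using untreated dendritic cells plus T cells as background. Rank donors at a common, unsaturated agonist dose where every donor's 6-FP wells remain at background.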